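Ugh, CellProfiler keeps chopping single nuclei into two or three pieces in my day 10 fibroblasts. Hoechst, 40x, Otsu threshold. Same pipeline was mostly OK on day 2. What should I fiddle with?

Try the declumping settings in IdentifyPrimaryObjects first. By day 10, fibroblast nuclei are often bigger and blotchier, especially if senescent, so each bright patch gets treated as its own nucleus.

To check, set "Method to distinguish clumped objects" to None in Test Mode. If the nuclei come out whole, work through steps 1 to 3. If they're still in pieces, skip to 4.

1. Set both the declumping and dividing line methods to Shape, which ignores bright spots.
2. Measure a few of the biggest nuclei and update the diameter range. Raise the minimum if you can, since it controls automatic smoothing, and make sure the maximum isn't discarding large nuclei.
3. If splits persist, turn off automatic smoothing and maxima spacing. Start the smoothing filter at half a typical nuclear diameter and the spacing at two thirds, so 45 and 60 for a 90 pixel nucleus. Back off if neighbors merge.
4. If Otsu is cutting through dim regions, lower the threshold correction factor to about 0.8 and fill holes after both thresholding and declumping.

For stubborn lobed nuclei, leave declumping off if few touch, or try the RunCellpose plugin if they're crowded. Test the final settings on both days and rerun both, so segmentation differences don't masquerade as biology.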